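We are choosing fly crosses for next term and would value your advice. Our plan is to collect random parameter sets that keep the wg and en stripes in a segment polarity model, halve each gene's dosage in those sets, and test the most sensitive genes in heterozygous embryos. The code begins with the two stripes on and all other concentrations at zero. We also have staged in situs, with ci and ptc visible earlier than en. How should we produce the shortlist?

Rebuild the starting state before ranking anything. Your zeros favor sets that make the repressor CN quickly enough to beat WG, so apparent dosage sensitivity may reflect an artificial race.

For every parameter set, and again for each dosage change, use a root finder to obtain steady ci, CI, CN, ptc and PTC levels without EN or HH. Use these outside the en stripe, keeping zeros inside it. Rescreen the rejected sets too, since you may have discarded most of the usable ones. Then rank genes by pattern loss, checking whether the order differs between starts.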